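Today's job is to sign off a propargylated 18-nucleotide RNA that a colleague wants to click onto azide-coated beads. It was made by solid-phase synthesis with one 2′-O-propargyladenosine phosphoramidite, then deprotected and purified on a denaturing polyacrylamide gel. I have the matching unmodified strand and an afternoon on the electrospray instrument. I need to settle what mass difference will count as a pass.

The mass of a propargylated adenosine after purification depends on where the group sits. On N3, it promotes ring opening and deformylation, so +38 Da becomes +28 Da after a denaturing gel. Ours came in on the ribose 2′ oxygen, fixed there by the building block. That isomer is stable and its adenine is untouched, so ordinary addition is right. I'll measure both strands, deconvolute the spectra and pass the batch if the product is 38.02 Da heavier than the control. Then it can go on the beads.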